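An indicator overstates success when it can stay normal while a further requirement fails.

Fly larvae that make too little moulting hormone may get through one moult when fed cholesterol, probably by using residual enzyme activity. Counting this as rescue suggests that they lacked only cholesterol, although the whole pathway is weak and development soon stops.

Likewise, patient cells with defective mitochondrial ribosomes can retain normal amounts of MT-CO2, the subunit commonly blotted to represent respiratory complex IV. Other subunits and enzyme activity may have fallen all the same. In both cases an easy test substitutes for a harder one.

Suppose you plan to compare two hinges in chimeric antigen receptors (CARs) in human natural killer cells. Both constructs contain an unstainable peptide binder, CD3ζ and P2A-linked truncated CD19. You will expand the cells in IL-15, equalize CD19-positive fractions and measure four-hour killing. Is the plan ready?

Here CD19 staining is the easy test, and receptor accumulation the harder one. In T cells, a linked marker can look good while one of two related CARs is almost missing, so a sound hinge appears inferior. The cause is unknown, and in natural killer cells this is only a suspicion. Settle it before normalizing:

1. Lyse about five million cells per construct, plus donor-matched untransduced cells.
2. Blot equal protein from a reducing gel for cytoplasmic CD3ζ. Expect the native chain near 16 kDa and the CAR above it.
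3. Divide unsaturated CAR signal by the loading control, then by the CD19-positive fraction.
4. If values are comparable, equalize on CD19. Otherwise, report the comparison as confounded.
5. If a CAR band is faint or absent, sequence the plasmid and retest without the marker cassette.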